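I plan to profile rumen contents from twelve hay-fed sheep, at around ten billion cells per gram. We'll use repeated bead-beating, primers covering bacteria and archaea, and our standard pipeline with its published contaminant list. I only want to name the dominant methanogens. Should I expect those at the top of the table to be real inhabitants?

The usual worry is that tough methanogen walls resist extraction, but your repeated bead-beating addresses that. More interesting is that you are screening two domains with a list developed mainly on one, and a screen passes whatever it was never taught to recognise. Methanogens can appear in extraction blanks, so in deep rock or groundwater their survival through such a list proves nothing without controls that detect archaea.

For that to mislead, however, stray DNA must be able to compete with the sample's own. At ten billion cells per gram, with methanogens typically around a percent or so, traces from extraction cannot supply the leading ones.

So yes, expect real inhabitants, very likely led by Methanobrevibacter. Run your standard pipeline and report them as usual.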